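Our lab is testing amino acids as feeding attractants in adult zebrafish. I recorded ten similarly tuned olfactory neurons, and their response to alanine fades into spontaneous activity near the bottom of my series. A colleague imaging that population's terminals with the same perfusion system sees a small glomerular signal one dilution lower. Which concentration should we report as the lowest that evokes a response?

Most people would start by trusting the spikes and dismissing the fluorescence. However, a glomerulus adds up tiny responses from many axons, so fifty independent inputs could offer roughly seven times one cell's signal-to-noise. Ten averaged recordings offer only about threefold.

That benefit needs verifying in fish. Average whole-glomerulus ΔF/F over repeats in each animal, and accept the lower concentration if responses exceed blank water and rise with dose. Report each limit with its technique.

Should you later compare diets, compare spike dose-response curves as well, because terminal calcium sometimes departs from firing.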